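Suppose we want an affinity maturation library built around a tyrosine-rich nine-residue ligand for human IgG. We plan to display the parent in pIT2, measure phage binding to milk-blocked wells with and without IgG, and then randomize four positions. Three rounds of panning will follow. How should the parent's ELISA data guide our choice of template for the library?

Start with what each well collects. Within the assay's linear range, write approximately T = S + B, where T is the IgG-well signal, S reflects IgG recognition, and B is background estimated from milk-only wells. Panning recovers phage retained by either route, so we want a template with S large relative to B.

It is tempting to assign B to the peptide and either discard the parent or hope to mutate the stickiness away. But B belongs to the whole particle, and pIT2's 27-residue His/myc linker can raise it substantially when carrying a hydrophobic peptide. Every library member would inherit that linker.

It follows that the linker should change before the peptide does. If B is high for the parent and low for non-displaying phage, use inverse PCR to leave exactly three alanines between peptide and p3. Remeasure T and B with anti-phage antibody.

This lowers B while retaining target binding for one aromatic IgG ligand, by a mechanism still unresolved, so confirm it for the parent. Once IgG wells stand clear of milk, build the library on the three-alanine template.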